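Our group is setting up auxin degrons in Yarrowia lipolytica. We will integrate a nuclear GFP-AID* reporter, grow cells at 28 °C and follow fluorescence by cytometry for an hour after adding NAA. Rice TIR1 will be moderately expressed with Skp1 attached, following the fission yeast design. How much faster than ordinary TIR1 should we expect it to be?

Your question carries a benefit across species before it has been measured there. When a modification changes hosts, even the direction of its effect can change, however reasonable its rationale.

Attaching Skp1 could therefore slow your system, and a nearly flat first hour might convince you that degrons fail in Yarrowia.

I cannot predict which way your organism will go. The fusion helps in fission yeast, but in S. cerevisiae it stretches nuclear reporter clearance from roughly 20 minutes to two hours, while avoiding the 30% or so lost to plain TIR1 without auxin. That reversal is unexplained. Build both receptors with the same promoter, and add a receptor-free reporter strain. Compare their uninduced signals, then treat all three and sample for at least three hours, closely at first. Pick the least leaky receptor that is fast enough.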